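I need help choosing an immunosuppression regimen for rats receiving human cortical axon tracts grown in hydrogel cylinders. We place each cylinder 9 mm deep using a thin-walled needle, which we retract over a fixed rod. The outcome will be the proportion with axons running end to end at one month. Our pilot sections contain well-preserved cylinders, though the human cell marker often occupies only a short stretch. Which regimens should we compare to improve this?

First establish that the tracts arrive whole. Tissue entering an open needle during descent can crush the neurons lengthwise while leaving the cylinder looking normal. No drug comparison can be read cleanly with that damage mixed in.

Make a cover from thin polymer tubing that just fits your needle and remains graspable above the skull. Close it with a bag sealer, leave 0.5 mm of seal, and slit that three times along the tube's axis. Rehearse in gel until it stays shut on entry and tears easily. Slip a sterile cover over the loaded needle, lower it through opened dura, and lock the needle at depth. Tug the cover upward to rupture it. Only then retract needle and cover over the independently fixed rod.

This rests on sparse rat observations, so euthanise a few animals straight after surgery. Stain and clear 2 mm slabs containing the whole trajectory, and confirm that cell body and axon zones match preoperative images.

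Then compare regimens, using covered needles throughout. When choosing group sizes, allow for perhaps half the grafts lacking full-length axons at one month despite good delivery.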